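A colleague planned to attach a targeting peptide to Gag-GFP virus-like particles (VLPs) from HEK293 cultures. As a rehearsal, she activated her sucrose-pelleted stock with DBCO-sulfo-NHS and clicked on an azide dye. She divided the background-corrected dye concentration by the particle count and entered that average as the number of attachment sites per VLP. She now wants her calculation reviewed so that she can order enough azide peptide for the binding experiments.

Most people would scale the order from that average, but the peptide might end up decorating extracellular vesicles. These co-purify with VLPs and, despite their shared origin, can capture almost all the label.

Before ordering, she should obtain the vesicle fraction, f, as one minus the ratio of GFP-positive to total particles. She should then label mock-transfection vesicles, matching culture history, vesicle concentration and reaction conditions. If their dye load approaches her average divided by f, vesicles alone could explain it. Should two-colour imaging confirm mostly dye-negative VLPs, she should test genetic display instead.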